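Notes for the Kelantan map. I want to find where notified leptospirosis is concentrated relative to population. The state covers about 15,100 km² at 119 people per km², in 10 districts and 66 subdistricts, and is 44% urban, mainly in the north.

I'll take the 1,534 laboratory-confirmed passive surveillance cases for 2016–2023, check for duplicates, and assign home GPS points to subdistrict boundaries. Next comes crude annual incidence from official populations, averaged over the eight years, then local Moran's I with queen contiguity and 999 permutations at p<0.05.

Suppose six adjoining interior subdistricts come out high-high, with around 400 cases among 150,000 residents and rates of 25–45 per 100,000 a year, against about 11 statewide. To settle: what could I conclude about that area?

I'll check the arithmetic first. The area and density give about 1.8 million people, so 1,534 cases over eight years is about 10.7 per 100,000 annually. The six subdistricts have 400 cases in 1.2 million person-years, or about 33, against about 8.6 in the rest of the state.

Because the interior is thinly settled, I wonder whether a few cases over small denominators could have inflated the rates. That would need counts so low that one or two cases moved them substantially. Here the average subdistrict has 25,000 residents and about 67 cases, giving a Poisson error of roughly 12%. The pooled rate has a rough 95% interval of 30–37, and the statewide rate would predict only about 128 cases. Outbreaks would widen that interval, but small-number instability cannot plausibly supply an excess of 270.

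Running 66 local tests could also produce a few chance flags, and neighbouring tests share data. That makes the exact edge of the cluster less certain, but six adjoining areas, each at more than twice the state rate, stand out regardless of the permutation test.

Passive surveillance depends on who seeks care and gets tested, and home addresses need not be where exposure happened. Those points would matter for estimating infection risk, but the stated question concerns notified disease among residents. Detection would also have to be nearly four times better in the interior to explain the whole contrast, which seems unlikely given its poorer access to care.

I would conclude that this area is a real concentration of notified leptospirosis relative to population in 2016–2023. It holds about 8% of Kelantan's residents and 26% of its confirmed cases, with about three times the statewide rate and nearly four times the rate elsewhere. It can be mapped as a high-incidence cluster and reasonably prioritized for prevention and for investigating the sources of exposure.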